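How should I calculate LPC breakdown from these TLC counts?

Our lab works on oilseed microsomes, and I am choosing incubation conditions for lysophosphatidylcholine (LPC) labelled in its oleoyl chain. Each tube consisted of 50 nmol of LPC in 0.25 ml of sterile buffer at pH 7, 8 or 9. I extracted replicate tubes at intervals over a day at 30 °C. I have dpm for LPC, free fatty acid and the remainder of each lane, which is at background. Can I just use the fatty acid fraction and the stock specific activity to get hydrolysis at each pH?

Fatty acid counts appear in such tubes because water slowly cleaves the ester bond of LPC, generally faster as the buffer becomes more alkaline. Each cleavage releases one labelled chain, and your proposed calculation is right.

More care is needed when membranes are present and the question is how they divide LPC between hydrolysis and transacylation. Their own LPC dilutes the label, a dose far above that pool can favour fatty acid, and their enzymes can move label through phosphatidylcholine into diacylglycerol. Your tubes contain only buffer and substrate, so they have neither an endogenous pool nor those enzymes. You can proceed in the ordinary way.

1. Subtract counter background from every reading. Check that total recovered radioactivity is similar across tubes and close to what you added.

2. For each lane, divide fatty acid dpm by the sum of fatty acid and LPC dpm. Using a fraction allows for small differences in loading.

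3. Subtract the time-zero fraction, which represents fatty acid already in the stock or released during handling.

4. Multiply the corrected fraction by 50 nmol to get the amount hydrolysed. Dividing the net fatty acid dpm by the stock specific activity should give the same answer, once you allow for recovery and the portion spotted.

5. Plot that amount against time for each pH, and take the initial slope as the rate. If a substantial share breaks down, plot the natural logarithm of the fraction remaining against time. The negative of that slope is the apparent first-order rate constant.

6. Report the rates with the spread among replicates, stating the buffer, pH, temperature and starting concentration of 200 µM. Where the change is no larger than the scatter at time zero, report an upper limit.

You can then read from each curve how much LPC would break down spontaneously during your intended incubation.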